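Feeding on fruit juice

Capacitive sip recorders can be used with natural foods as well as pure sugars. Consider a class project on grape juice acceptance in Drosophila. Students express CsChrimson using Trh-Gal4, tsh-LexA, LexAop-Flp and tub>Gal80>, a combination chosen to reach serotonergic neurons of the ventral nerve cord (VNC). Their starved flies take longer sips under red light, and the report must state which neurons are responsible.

The customary answer is the VNC, but this genotype can also label a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) brain neurons. The SEL cells appear, by position alone, to be sugar-responsive ones, so they might alter juice feeding. Stain the tagged effector and serotonin in several flies of the tested genotype, and count cells in both clusters. Unless those clusters lack the effector, attribute the longer sips to VNC, SEL and PLP neurons together. Credit the VNC alone only if the effect persists with brain expression verifiably absent.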